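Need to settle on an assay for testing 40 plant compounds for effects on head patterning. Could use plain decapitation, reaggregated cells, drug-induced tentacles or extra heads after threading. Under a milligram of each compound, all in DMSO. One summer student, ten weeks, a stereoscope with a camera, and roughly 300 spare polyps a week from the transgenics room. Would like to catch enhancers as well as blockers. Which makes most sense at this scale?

Use plain decapitation, scored over time so that you catch acceleration and extra tentacles as well as delay. Reaggregates consume too many animals, and drug induction works best as a follow-up. Threading is slow and may yield no extra heads in your spares, since most transgenics derive from AEP, which responds poorly in that assay.

1. Spend two weeks practising and finding tolerated doses, with three intact polyps each at 1, 10 and 30 µM. Half a milligram gives 125 µl of 10 mM stock at molecular weight 400, which is plenty.
2. Screen ten compounds weekly in weeks three to six, at the highest tolerated dose and a third of it. Ten animals per dose leaves 100 weekly for controls and repeats. Use budless polyps from one line, starved for a day, and cut at mid-body, where slower regeneration leaves room for enhancement.
3. Treat for 48 hours in 0.5 ml per well, renewing daily, with matched DMSO at 0.3% or less. Include iCRT14 as a blocker and alsterpaullone as an enhancer, piloting both around 5 µM.
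4. Photograph at 36, 48, 72 and 96 hours, scoring tentacle onset, number and position blind.
5. Use the last month to repeat hits and test foot regeneration, which helps separate head effects from general toxicity.

Decapitation can miss weak enhancers. If none emerge, use the remaining animals to retest with an alsterpaullone dose that barely induces ectopic tentacles.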